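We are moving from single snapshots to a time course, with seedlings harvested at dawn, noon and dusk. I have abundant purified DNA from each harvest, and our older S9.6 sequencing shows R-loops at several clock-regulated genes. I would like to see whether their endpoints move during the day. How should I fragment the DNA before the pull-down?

Digest every sample with mung bean nuclease, using 5 U per 100 µl overnight at 37 °C, before cleanup, sonication and capture. It removes the unpaired strand and cuts R-loop junctions while keeping hybrids recoverable, so clustered read starts mark the endpoints. Restriction enzymes would pin most edges to fixed sites and could hide movement. S1 is no safe replacement, because it can shift the very boundaries you are tracking and yield less faithful stranded maps. Fine-scale accuracy is only lightly validated, so test a known synthetic junction before trusting small movements.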